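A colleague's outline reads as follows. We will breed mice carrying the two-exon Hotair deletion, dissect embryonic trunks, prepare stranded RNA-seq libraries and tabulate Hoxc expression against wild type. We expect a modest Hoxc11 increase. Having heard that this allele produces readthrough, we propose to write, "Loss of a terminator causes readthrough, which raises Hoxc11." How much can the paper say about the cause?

The sentence overstates both links. Transcription does overrun its normal ends in this allele, and an RNA on the strand opposite Hotair reaches Hoxc11 despite the divergent arrangement. Losing termination signals while keeping unannotated promoters is the probable reason. That the extension raises Hoxc11 is just one possibility, since losing a DNA element or a local action of Hotair could affect the gene's own promoter.

Your expression table will also hide the extension. Add tracks of uniquely mapped reads, separated by strand, through both flanking genes. Compare genotypes in retained windows between the breakpoint and Hoxc11, and establish continuity by assembly and strand-specific RT-PCR. Control staging, dissection and linked background, as Hotair mutants differ even in tissues without detectable Hotair normally.

If the data come out as expected, write, "This allele increases Hoxc11 RNA and produces an extended transcript that reaches the gene. The extension probably reflects lost termination signals and may contribute to the increase. The normal function of the locus remains unresolved." Then propose restoring a terminator as the first test of whether both changes disappear together.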